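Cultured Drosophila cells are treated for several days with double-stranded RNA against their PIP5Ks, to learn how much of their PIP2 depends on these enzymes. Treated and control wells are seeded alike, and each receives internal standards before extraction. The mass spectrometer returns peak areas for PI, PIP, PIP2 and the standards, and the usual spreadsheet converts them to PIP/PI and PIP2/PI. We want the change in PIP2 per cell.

A lipid's peak area is proportional to cell number N, amount per cell a, and recovery r. Its internal standard shares r, so:

Standard-corrected signal S ∝ N × a.

Dividing by PI cancels N, which explains the ratio's precision. Comparing treated wells with controls then gives:

Fold change in PIP2/PI = fold change in a(PIP2) / fold change in a(PI).

The ratio therefore tracks abundance only when a(PI) holds still. Should both lipids drop to 0.75 of control, it reads 1, while unchanged PIP reads 1.33. A real loss now resembles compensation with substrate accumulation, however many wells are run. Combined PIP5Kα/γ knockdown can lower PI in viable mammalian cells, but the evidence is narrow, so fly cells need their own check.

First, compare S(PI) between treatments within each experiment. Because it still contains N, consult counts or protein. Retain the ratio only if the confidence interval rules out a PI shift large enough to alter the answer.

Second, if PI moves, divide each lipid's S by an independent estimate of N.

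Third, account for that estimate's noise. With n replicates per group and a control coefficient of variation CV, a fractional difference has a standard error near CV × √(2/n). For 80% power at the 5% significance level, the difference d must span 2.8 standard errors, so n ≈ 16 × (CV/d)². A CV of 0.30 and a d of 0.20 demand 36 replicates. Protein or other phospholipids may never give adequate precision, leaving the change undetermined.

Fourth, give PI less time to move. Titrate a PIP5K inhibitor in cells for about 30 minutes, since purified-enzyme potency can greatly understate the dose. Recheck PI, particularly near the solubility limit, and confirm with another compound, allowing for shared off-target effects.

Finally, if abundance proves to be maintained, investigate compensation by blotting the remaining isoforms.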